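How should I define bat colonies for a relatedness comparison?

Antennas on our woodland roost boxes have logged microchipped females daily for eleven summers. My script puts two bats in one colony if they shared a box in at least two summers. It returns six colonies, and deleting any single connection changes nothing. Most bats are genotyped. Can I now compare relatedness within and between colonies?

Look at each summer first. Your script never forgets a connection, so colonies that slowly fused look like one throughout, with too many connections for your deletion check to notice.

Score pairs annually as twice their shared roost days divided by their summed detection days. Divide each network by modularity, taking about 0.3 as suggestive, and follow the subsets through time. Where separation gives way to lasting company, retain the original colonies and note when they fused. Where contact wavers, keep one colony with labelled subgroups. That distinction takes judgment, so compare relatedness under both groupings.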